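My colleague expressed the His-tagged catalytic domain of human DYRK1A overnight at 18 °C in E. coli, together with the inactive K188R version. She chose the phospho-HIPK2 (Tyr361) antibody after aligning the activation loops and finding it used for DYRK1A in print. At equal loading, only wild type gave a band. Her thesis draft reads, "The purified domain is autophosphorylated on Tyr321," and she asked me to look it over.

The blot is useful, but the sentence goes beyond it. K188R cannot autophosphorylate any tyrosine, so its lane would be empty whichever phosphotyrosine the antibody bound. This reagent also recognizes DYRK1A-Y321F made in bacteria, despite the alignment and the precedent. How much of her band comes from other sites is unknown.

I suggested this replacement: "Anti-phospho-HIPK2 (Tyr361) detected wild type but not equally loaded K188R, indicating tyrosine autophosphorylation. The blot does not identify the residue." She can cite the independent mapping of Tyr321 in a separate sentence.

To claim the site in her own preparation, she should grow Y321F with the other two constructs and screen alternative antibodies against all three. Signals should be expressed relative to a clearly measurable His signal, with K188R as background. She needs an antibody that loses Y321F while a general phosphotyrosine antibody still detects it. A merely weaker band does not qualify, and it cannot be subtracted, since Y321F may be less active. Failing that, she should map the site by tandem mass spectrometry.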